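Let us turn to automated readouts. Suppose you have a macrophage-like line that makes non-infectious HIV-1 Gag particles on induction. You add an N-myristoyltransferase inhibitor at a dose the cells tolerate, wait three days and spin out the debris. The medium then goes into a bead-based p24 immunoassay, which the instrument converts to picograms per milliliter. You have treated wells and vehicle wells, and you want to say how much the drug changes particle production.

A hasty comparison could report more budding when budding has stopped. The beads detect soluble and particle-associated p24 alike, and Gag that cannot assemble apparently still leaves cells. Total p24 can roughly triple while particles become undetectable, although that size rests on one engineered line. So label your readout "total supernatant p24". Pellet the remaining medium through 20% sucrose at roughly 120,000 g for one hour at 4°C, and blot equal proportions for Gag. Divide each treated value by its vehicle value, and judge particle production from the pellet.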